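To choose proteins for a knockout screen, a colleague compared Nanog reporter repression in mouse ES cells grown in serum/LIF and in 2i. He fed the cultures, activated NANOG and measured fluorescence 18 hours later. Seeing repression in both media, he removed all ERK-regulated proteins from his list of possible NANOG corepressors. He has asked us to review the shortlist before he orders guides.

Eighteen hours in medium containing CHIR99021 is long enough for ERK phosphorylation to resume. In 2i it returns from around hour eight, with or without NANOG activation, so he may have discarded the relevant proteins.

Before ordering, he should adapt cells for two passages to serum/LIF plus only 1 µM PD0325901, which maintains suppression, and repeat the induced and uninduced comparison. Evidence across labs is mixed, so he should also follow phospho-ERK in both inhibitor media until harvest. If repression disappears despite good induction, as expected, the ERK-regulated candidates belong back on his list.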